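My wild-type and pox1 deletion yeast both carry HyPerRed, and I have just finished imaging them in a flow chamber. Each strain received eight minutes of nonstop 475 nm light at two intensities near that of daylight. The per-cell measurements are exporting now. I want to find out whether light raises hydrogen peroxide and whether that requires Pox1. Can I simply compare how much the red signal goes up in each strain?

It may never go up. Bleaching under this light can mask rising peroxide, leaving a plateau of roughly two minutes and then a decline that steepens with intensity. Check the plateau yourself, since its length is not well established.

Image the unresponsive C199S probe identically in both backgrounds. Express all cells as fractions of their pre-light brightness, then divide sensor values by the C199S average matched for strain, intensity and time. If the probes bleach equally, a ratio above 1 means peroxide lessened the fading. Pox1 dependence would bring the deletion's ratio nearer 1.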